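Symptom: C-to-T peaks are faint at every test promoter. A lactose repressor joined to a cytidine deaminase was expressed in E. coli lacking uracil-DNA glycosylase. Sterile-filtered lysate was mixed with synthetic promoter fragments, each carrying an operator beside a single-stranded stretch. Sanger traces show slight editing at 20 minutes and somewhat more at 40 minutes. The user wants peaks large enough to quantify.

The likely cause is too short an incubation. Waiting longer can backfire in dividing cultures, where editing may decline after an early maximum, probably as less edited cells take over. Filtered lysate contains no cells to compete, so lengthen the reaction as usual.

Estimate k = −ln(1 − f)/40 from the fraction f edited at 40 minutes. To reach a fraction F, incubate for −ln(1 − F)/k minutes. Include a fragment without the operator to track background. If the signal levels off early, check that the DNA is intact and add fresh lysate.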